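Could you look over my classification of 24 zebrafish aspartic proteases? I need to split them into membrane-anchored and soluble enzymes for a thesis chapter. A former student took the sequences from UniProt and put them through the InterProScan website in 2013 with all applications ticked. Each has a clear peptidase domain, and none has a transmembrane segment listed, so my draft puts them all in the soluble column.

That draft could mislabel every anchored protease you have. Back then, the website could drop transmembrane predictions without warning for exact UniProt matches, reportedly because of licensing. Ticking every application did not guarantee that each ran.

Mark all 24 as undetermined, then put the original sequences directly through TMHMM and SignalP. Look especially for a C-terminal helix after the peptidase domain. Write "predicted soluble" only for complete sequences in which this new run finds no anchor. Nobody has a measured rate for the omission, so let the rerun decide each case.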